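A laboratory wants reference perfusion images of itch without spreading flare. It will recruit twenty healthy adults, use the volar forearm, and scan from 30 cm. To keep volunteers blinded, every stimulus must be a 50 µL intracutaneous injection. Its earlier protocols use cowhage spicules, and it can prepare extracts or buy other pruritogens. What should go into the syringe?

Observe that the laboratory's experience comes from one route, while the design demands another. The response to an agent depends on which cells it reaches as well as on which it can excite, so selectivity has to be established for each route.

Extracting the familiar cowhage would spoil the reference set. Injected, it causes more pain and roughly ten times the vasodilated area of spicules, probably because it gains access to deeper mechano-insensitive C-fibres, which drive the axon reflex.

Which agents escape this has to be learned by testing, and β-alanine and BAM8-22 both do. Prepare them at 8.9 mg/mL and 0.04 mg/mL respectively, in synthetic interstitial fluid at pH 7.4. BAM8-22 may leave a small local erythema, which does not disqualify it at this dose. Pilot both beside vehicle and histamine, taking about 1 cm² as the starting threshold for widespread flare.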